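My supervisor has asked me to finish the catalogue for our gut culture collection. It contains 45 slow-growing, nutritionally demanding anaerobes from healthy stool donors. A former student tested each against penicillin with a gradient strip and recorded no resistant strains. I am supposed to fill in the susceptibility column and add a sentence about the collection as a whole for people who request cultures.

Zero out of 45 looks tidy, but what does it rest on? Every entry comes from a strip, and strips tend to understate penicillin MICs in fastidious anaerobes. A resistant strain might have something like an even chance of being overlooked. The evidence for individual genera is sparse, so only testing will tell me how ours behave.

Since each strain gets its own catalogue entry, I will retest all 45 by agar dilution. That means pouring twofold penicillin steps around the breakpoint in Brucella agar with hemin, vitamin K and 5% sheep blood, then spotting about 100,000 CFU, with reference strains included. I will score them after 48 anaerobic hours unless the drug-free controls need longer. Keeping the student's breakpoint will let me see which calls change because of the method.

Those results will fill the column and supply the overall rate. More strips would only repeat the same bias. Meanwhile, the catalogue will say, "No resistance was detected by gradient strip, but these results are unconfirmed and resistant strains may be present."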